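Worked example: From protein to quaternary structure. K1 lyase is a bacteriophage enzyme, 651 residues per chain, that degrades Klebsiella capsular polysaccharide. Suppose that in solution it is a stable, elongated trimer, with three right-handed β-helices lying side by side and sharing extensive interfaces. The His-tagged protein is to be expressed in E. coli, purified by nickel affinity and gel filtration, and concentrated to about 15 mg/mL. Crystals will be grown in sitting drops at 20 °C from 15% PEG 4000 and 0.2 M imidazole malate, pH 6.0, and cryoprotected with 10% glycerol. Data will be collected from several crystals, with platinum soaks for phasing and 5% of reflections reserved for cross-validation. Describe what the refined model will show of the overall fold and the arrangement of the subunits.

The model should show an elongated trimer, with each chain dominated by a right-handed parallel β-helix. The three helices will lie side by side around a threefold axis, either crystallographic or non-crystallographic, burying extensive surfaces between them.

Could crystallization impose a different shape? Lattice contacts would have to outcompete those large interfaces and the hydrogen bonds stacking each helix, yet they are generally much smaller and weaker. PEG at pH 6.0 and 10% glycerol are also mild conditions for an already stable trimer. At most, surface loops, termini or flexibly attached domains may shift.

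The crystal will therefore show the same β-helical fold and side-by-side trimer that exist in solution.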